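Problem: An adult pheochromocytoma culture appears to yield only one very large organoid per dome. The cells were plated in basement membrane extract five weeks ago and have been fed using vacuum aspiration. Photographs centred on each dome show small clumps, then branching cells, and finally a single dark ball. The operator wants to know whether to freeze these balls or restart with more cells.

This picture arises when mesenchymal-looking cells form a network in the gel and then contract into a dense cluster, usually around week four. Organoids may meanwhile have been growing outside the dome since about day 14, beyond the photographed field. Loose ones may have been aspirated.

Before restarting, tile the complete well at 4×, through the floor and gel, and examine structures at 10× or 20×. Repeat weekly. Record outside organoids, inside organoid-like structures and dense clusters separately, using a fixed size threshold. Omit clusters from yield, and note where missing baseline images prevent exclusion of plated aggregates.

Stop using the vacuum. Pipette gently from a clear patch and examine what you remove. When harvesting, retain the medium and rinse the surrounding floor first, then dissolve the dome and rescan for leftovers. Label the balls separately, because their role is unknown and similar markers do not make them organoids.

If nothing is outside yet, keep feeding, as first passage can take five to nine weeks. The pattern rests on little evidence, so confirm it in your wells.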